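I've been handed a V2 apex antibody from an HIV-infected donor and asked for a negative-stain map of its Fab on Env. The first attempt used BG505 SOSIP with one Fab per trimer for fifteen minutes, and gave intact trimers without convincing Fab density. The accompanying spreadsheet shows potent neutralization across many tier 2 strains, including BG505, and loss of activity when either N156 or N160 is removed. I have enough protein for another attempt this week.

Neutralization disappears without N156, and the antibody handles tier 2 strains well. That is the profile of a canonical apex broadly neutralizing antibody, which favors a closed trimer with its glycans in place.

Empty trimers would make me consider an occluded-open antigen if the antibody mostly hit tier 1 viruses and improved on losing N156, particularly if Fab turned up on isolated protomers. In that case, adjacent protomers could be blocking the epitope, and an N156Q trimer might expose it. Here that mutation would remove something the antibody needs, so I'm staying with ordinary BG505 SOSIP.

The first attempt used little Fab and little time. I'll check that this Fab batch binds this trimer batch, then incubate overnight with a generous molar excess and dilute just before staining. If the complex comes apart on dilution, I'll try light fixation.

Antibodies of this kind often bind just one Fab per trimer, which is easy to overlook from above. I'll collect enough side views, classify without imposing symmetry, and fit a closed trimer model into the map.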